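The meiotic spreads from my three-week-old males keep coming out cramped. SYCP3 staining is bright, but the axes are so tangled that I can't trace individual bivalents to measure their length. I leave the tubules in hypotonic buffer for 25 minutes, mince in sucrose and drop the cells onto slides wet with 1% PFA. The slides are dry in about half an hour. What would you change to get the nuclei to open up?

Slow the drying first. Nuclei keep spreading while the slide is wet, and half an hour is too short. Leave slides flat in a closed humid chamber for at least two hours, or overnight, then open the lid to finish drying. Rinse in 0.4% Photo-Flo and air dry.

If they're still cramped, check these in order:

- The fixative may lack detergent. Use fresh 1% PFA at pH 9.2 with 0.15% Triton X-100, which lyses the cells so the chromatin can spread.
- Swelling may be incomplete. Tease the tubules apart and try 45 minutes in fresh hypotonic buffer at pH 8.2. Going much beyond an hour risks damaged axes.
- The suspension may be too dense. Check that the sucrose is 100 mM, pipette gently to release single cells, discard tubule fragments and dilute two- to threefold. Tilt the slide to distribute each drop.

One mouse is enough to compare 25 and 45 minutes of swelling, each with fast and slow drying. If isolated nuclei open but clustered ones don't, dilute further. If everything stays tight, remake both solutions.

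Judge the result on pachytene nuclei, since zygotene axes look tangled even in good spreads. SYCP1 co-staining helps you pick those with 19 fully synapsed autosomes. Once it works, keep conditions identical between animals, because spreading affects measured length.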